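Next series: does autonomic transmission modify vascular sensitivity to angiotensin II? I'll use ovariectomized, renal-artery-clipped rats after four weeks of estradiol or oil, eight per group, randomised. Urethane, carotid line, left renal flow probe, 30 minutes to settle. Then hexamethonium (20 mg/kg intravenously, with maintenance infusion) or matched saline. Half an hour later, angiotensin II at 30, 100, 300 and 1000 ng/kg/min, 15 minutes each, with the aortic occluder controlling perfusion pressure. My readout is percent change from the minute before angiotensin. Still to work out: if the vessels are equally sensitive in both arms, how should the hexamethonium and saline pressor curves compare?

I first need to know whether the two arms start from the same place, and they almost certainly won't. Sympathetic tone helps support pressure in clipped rats under urethane, so hexamethonium should lower it by tens of mmHg before my reference minute. Using rough illustrative numbers, a 30 mmHg rise is 21% from 140 but 33% from 90. That is an apparent enhancement of more than half from the denominator alone.

Then I have to consider reflex buffering. With saline, rising pressure slows the heart and withdraws sympathetic drive, limiting the response. Hexamethonium removes that brake, so the same vascular action can produce a larger absolute rise too. Urethane and renovascular hypertension blunt the baroreflex, and blockade removes any sympathetic contribution to angiotensin's effect, but I doubt these would cancel both sources of enhancement.

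Does the occluder rescue the comparison? It can hold renal perfusion pressure steady during the infusion, but it doesn't equalise systemic baselines or shield the carotid and aortic arch baroreceptors.

So with equally sensitive vessels, I expect the hexamethonium percent pressor curve to lie above the saline curve and look shifted to the left, most convincingly before responses plateau. That would not demonstrate altered vascular sensitivity. I'd report absolute pressures and increments, add a blocked group with baseline pressure restored by titrated noradrenaline, and compare an unrelated pressor such as phenylephrine to gauge general enhancement from reflex loss. For the renal vessels, I'd compare resistance responses at the same perfusion pressure in both arms.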